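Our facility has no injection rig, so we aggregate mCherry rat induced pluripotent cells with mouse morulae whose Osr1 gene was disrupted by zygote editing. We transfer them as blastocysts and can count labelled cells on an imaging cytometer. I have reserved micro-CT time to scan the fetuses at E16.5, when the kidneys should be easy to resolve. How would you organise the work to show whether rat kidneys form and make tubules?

Replace the E16.5 scan with dissection at E13.5. Aggregation still puts rat cells in a mouse, where the contribution needed for kidneys, roughly 30–40% of tail cells, appears lethal beyond E14.5. Your scanner would mostly see weak chimeras.

Count the mCherry-positive fraction of each dissociated tail, confirm host genotype and graph kidney number against that fraction. The boundary is poorly established, so locate it with your own instrument. Missing kidneys are inconclusive if no null reaches that range. To see tubules, grow rudiments on filters in DMEM with 10% serum for five to seven days.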